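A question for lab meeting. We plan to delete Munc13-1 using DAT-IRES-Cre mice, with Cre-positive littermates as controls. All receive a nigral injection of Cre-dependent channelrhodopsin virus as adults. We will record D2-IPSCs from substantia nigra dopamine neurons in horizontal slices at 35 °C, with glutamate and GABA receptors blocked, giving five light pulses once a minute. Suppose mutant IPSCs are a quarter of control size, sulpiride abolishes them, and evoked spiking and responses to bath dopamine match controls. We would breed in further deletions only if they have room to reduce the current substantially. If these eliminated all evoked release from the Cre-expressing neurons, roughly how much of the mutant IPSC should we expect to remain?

The current you record reports potassium channels opened by D2 receptors, and those receptors respond to transmitter whoever released it. So the remaining quarter could reflect release that survives without Munc13-1, or release from cells your deletions will never touch.

With an electrode, that second possibility would be serious. You would excite dopamine neurons that lack Cre, along with noradrenergic fibers and serotonergic terminals that may carry dopamine. Your stimulus, however, is light acting on a Cre-dependent opsin, so the cells you drive directly are the ones that further deletions would target. Recruiting other cells through glutamate or GABA is blocked, and any relay that depends on transmitter from the Cre-expressing neurons would vanish along with their release. Electrical spread strong enough to fire Cre-negative neighbors seems unlikely.

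The recorded cell may itself express the opsin, so photocurrent or a calcium-activated potassium current could contaminate the trace. Neither should disappear in sulpiride, though, and your response does. Background dopamine and spontaneous events might persist, but they would not produce a current locked to the light. Normal spiking and bath dopamine responses also argue against weak stimulation or reduced receptor function disguising how much release remains.

Some neurons might activate the virus yet retain an intact Munc13-1 allele. That would affect why release persists, but they are still Cre-expressing cells, and your premise silences them all. The remaining loophole is opsin expression without Cre, which is usually too weak to drive much firing.

I would expect essentially none of the mutant IPSC to remain, with the averaged sulpiride-sensitive response falling into the noise. The whole residual quarter is therefore available to be reduced, and I would go ahead with the breeding, checking only that the same virus dose gives no light-evoked IPSC in a few Cre-negative mice. I am quite confident about that floor, though less sure that the particular deletions you choose will reach it.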